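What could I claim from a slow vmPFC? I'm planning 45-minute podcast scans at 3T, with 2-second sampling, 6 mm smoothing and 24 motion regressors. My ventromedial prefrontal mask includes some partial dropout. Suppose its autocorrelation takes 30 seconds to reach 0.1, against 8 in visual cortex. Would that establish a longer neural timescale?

Best answer: You'd be comparing a faint source with a strong one on a statistic that noise helps determine. That can produce a difference with no biology behind it. In super-resolution microscopy, a scarce protein can seem unrelated to a membrane marker, probably because patchy detection weakens their correlation.

Your faint source is the dropout zone. You might expect noise to weaken correlation there too, making 30 seconds conservative, but that assumes white noise. Smoothing may suppress that component while sparing slow drift and breathing effects, so you could be overstating the gap.

That explanation is untested, but low temporal signal-to-noise ratio (tSNR) can go with longer vmPFC decay, even after motion regression. It doesn't show up in everyone's data, so plot the two voxel by voxel. Regress out tSNR and see whether the residual map replicates in an independent acquisition. Put little weight on the absolute seconds, and report vmPFC as slower only if it still outlasts visual cortex among voxels matched on tSNR.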